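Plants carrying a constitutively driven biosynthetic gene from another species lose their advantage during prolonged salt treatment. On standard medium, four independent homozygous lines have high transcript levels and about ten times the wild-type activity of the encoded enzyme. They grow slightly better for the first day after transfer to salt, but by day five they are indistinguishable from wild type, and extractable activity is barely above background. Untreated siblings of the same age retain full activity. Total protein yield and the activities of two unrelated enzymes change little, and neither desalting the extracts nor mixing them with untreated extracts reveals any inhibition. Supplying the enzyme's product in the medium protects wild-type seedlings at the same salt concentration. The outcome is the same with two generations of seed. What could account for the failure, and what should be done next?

The plants most likely stop making or retaining the enzyme under salt, so the protective product runs out. High expression was established only on standard medium, and a constitutive promoter does not guarantee it during stress, which can change both promoter activity and RNA stability. Your controls argue against insertion effects, age, general damage, a soluble inhibitor and an ineffective product.

Next, sample two lines and wild type at 0, 1, 3 and 5 days after salt or mock transfer, with three biological replicates. Measure transgene RNA, enzyme protein, activity and product from the same material, using reference genes that are stable under salt. Targeted mass spectrometry can substitute for an antibody. The patterns separate the causes, which I would rank as follows:

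- If RNA falls along with activity, the promoter weakens or the message becomes unstable. Unspliced RNA, if the construct has an intron, or an unrelated reporter with the same promoter and terminator helps distinguish these. Switch to a salt-inducible promoter such as RD29A for the former, or change the untranslated regions and recode the gene for the latter. A foreign sequence may happen to match one of the host's salt-induced microRNAs, so search for such sites and disrupt them with synonymous changes. A match is only a candidate, so check that the recoded RNA persists on salt.
- If RNA persists but protein disappears, the foreign enzyme is degraded or poorly translated. Compare cycloheximide chases with and without salt at about day two, and test 50 µM MG132 for proteasome involvement. Faster decay calls for a more stable orthologue. Normal decay with reduced polysome loading calls for a 5′ leader from a gene translated well under stress.
- If protein persists without activity, it is aggregated, modified or missing a cofactor, none of which mixing would reveal. Compare soluble and pellet fractions, and try adding DTT or the cofactor. An orthologue from a salt-tolerant organism is the best replacement.

Also confirm that the supplied product protects the transgenic lines. Hold off making more lines with the same construct, and select any redesigned ones by activity and product content after five days on salt.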